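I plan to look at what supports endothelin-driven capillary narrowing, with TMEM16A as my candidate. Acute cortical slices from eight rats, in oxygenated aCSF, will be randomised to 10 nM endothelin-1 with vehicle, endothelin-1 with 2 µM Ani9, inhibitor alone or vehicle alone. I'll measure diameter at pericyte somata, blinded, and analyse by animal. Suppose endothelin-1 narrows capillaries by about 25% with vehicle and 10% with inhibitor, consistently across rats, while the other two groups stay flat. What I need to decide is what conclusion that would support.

The signal begins with endothelin-1 binding receptors on pericytes and releasing stored calcium. Some of that calcium drives contraction directly, while some can open TMEM16A, allowing chloride efflux, depolarisation and further calcium entry through voltage-gated channels. Blocking TMEM16A should remove the amplifying branch and leave the direct one, so partial protection is the expected outcome.

Ani9 could in principle interrupt the chain further down, at the calcium channels or contractile machinery. The flat inhibitor-only group does not exclude this, because unstimulated slice capillaries may have little tone to lose. However, an off-target action would have to remove about 60% of the response to explain the whole result. Ani9 inhibits TMEM16A at submicromolar concentrations and is selective even against its close relative TMEM16B, and 2 µM is a reasonable concentration for a slice, where penetration can only lower exposure. An off-target effect that large is therefore unlikely.

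Contraction then becomes a diameter measurement. Narrowing might conceivably be passed down from an arteriole, but slices have no perfusion pressure to lose, and measuring at pericyte somata samples the sites of local contraction. The stable vehicle group argues against deterioration or swelling of the slice, while the stable inhibitor-only group shows that the difference is not a separate dilation subtracted from an unchanged constriction.

The result would thus support the conclusion that TMEM16A activity contributes substantially to endothelin-1-evoked capillary narrowing at pericytes in rat cortical slices. Ani9 reduces narrowing by about 15 percentage points, or roughly 60%, consistent with the channel amplifying contraction. The remaining 10% narrowing could reflect TMEM16A-independent contraction or incomplete block, so 60% should not be treated as the channel's exact share. Pericyte-specific deletion would establish the cellular site more firmly, but the pharmacological conclusion stands without it.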